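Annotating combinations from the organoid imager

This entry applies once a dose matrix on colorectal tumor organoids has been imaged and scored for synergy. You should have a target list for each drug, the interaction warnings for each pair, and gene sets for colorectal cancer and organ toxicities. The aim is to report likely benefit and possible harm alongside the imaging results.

1. Never label a pair risky because its targets are near toxicity genes. Raw shortest-path separation tends to put synergistic pairs without warnings nearer than antagonistic pairs with warnings to both those genes and cancer genes.
2. Pool the pair's targets as equally weighted seeds on STRING, keeping scores above 400 to remove weakly supported edges.
3. Run a random walk to convergence with a restart probability of 0.5. This measures where the targets' influence concentrates.
4. Remove the seeds and retain genes above the elbow of the sorted probabilities, because the long tail is barely reached.
5. Record normalized scores from positive-tailed preranked enrichment on sets of 5–500 genes. Keep disease and toxicity sets apart so that each signal is visible.
6. Check directions locally with rank-sum tests, since support comes mainly from kinase inhibitors and taxanes. Synergistic pairs should lead on disease enrichment, and adverse pairs on general toxicity and liver injury.
7. Report cardiotoxicity and neurotoxicity separately, with their overlap with the cancer genes, because these scores can still be higher for desirable pairs.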